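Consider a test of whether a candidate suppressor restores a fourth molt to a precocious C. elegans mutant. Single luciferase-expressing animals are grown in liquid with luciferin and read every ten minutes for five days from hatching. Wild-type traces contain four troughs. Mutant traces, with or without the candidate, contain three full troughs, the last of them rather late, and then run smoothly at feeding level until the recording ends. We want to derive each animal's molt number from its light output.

The usual approach is to count one molt per trough. Its flaw is that a molt with failed shedding of the pharyngeal cuticle can produce a steep rise instead, and so go uncounted. Whether that matters here follows from how the signal arises.

1. Luciferase needs luciferin, which the animal takes in by feeding. Light output therefore follows ingestion, on top of a slow trend due to growth.

2. During a molt, feeding stops and the light falls. Once the old cuticle is shed, feeding resumes and the light recovers. A full fall and recovery thus represents one completed molt. Call the number of these D.

3. An attempt that goes wrong may leave an incomplete trough, or a rise where a trough was due. Call the number of failed attempts F. The total attempted is then A = D + F. When such features appear, establishing F requires examining the heads of animals taken from the wells.

4. In these recordings, every trough is complete and the signal stays smooth after the last one. There is no rise or partial trough to explain, so F = 0 and A = D. Ordinary counting applies, and there is no need to recover animals.

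5. A count is final only if the animal remains alive and observed long enough to molt again. Sustained feeding through the fifth day meets that condition.

6. Stages can lengthen in mutants, so assign molt numbers by order within each trace. A late third trough is still the third molt, even if it lines up with the wild-type fourth.

7. Count the troughs and tabulate them by genotype, stating the medium and temperature. This gives four for wild type and three for both mutant strains.

The mutants leave the molting cycle cleanly after three molts, and the candidate does not restore the fourth under these conditions.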